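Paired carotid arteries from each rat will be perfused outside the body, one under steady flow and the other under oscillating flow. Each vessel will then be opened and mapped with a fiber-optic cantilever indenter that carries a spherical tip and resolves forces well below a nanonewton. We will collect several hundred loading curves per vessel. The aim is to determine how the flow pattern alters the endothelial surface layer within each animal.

**Outcomes.** Covered fraction and covered-site length will be separate endpoints. Excised endothelium includes bare patches whose stiffening with depth is fitted as a short brush on a stiff cell, whichever instrument records the curve. A vessel-wide length would therefore confuse loss of area with thinning.

**Classification.** Every curve, including those without a modulus plateau, will receive shallow and deep Hertz fits and a provisional brush fit. We will fit a two-component Gaussian mixture to log deep modulus and log brush length, selecting the best of many random starts. Curves most likely to belong to the long, soft component will count as covered and contribute lengths and deep moduli. The remainder will count as bare and contribute only shallow moduli.

**Comparison.** We will analyze within-rat differences in covered fraction and in mean log covered-site length.

**Validation.** This approach rests on limited AFM evidence. We will require distinct clusters and spatially coherent labels. In spare segments, partial hyaluronidase digestion should shift curves into the bare class while leaving the cluster centers similar.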